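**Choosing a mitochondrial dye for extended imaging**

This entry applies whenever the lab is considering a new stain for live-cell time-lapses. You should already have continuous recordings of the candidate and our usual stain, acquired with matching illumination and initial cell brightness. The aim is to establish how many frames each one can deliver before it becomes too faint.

1. Use images that have not been rescaled between frames, because rescaling hides fading.
2. Mask the mitochondria in every frame by applying a fresh Otsu threshold to a smoothed duplicate. This matters most, because illumination can drive dye into the endoplasmic reticulum (ER), where it props up whole-cell readings and can reverse a ranking.
3. Examine early, middle and late masks, and truncate the analysis if they capture ER or miss dim mitochondria. Either error distorts the curve.
4. Record unsmoothed means for mitochondria (M), the cell (C), cytoplasm beyond a slightly enlarged mask (O) and blank background (B), so that locations can be compared.
5. Plot M − B and C − B, each divided by its initial value. Judge dyes by frames to 20% mitochondrial loss and final mitochondrial retention, since only that signal is useful.
6. Follow (O − B)/(M − B), because an increase suggests dye is relocating.
7. Note when mitochondrial width reaches 125% of baseline, since a bright dye can still be phototoxic.
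8. Repeat with slightly different thresholds, because the masks and ratio are not formally validated.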